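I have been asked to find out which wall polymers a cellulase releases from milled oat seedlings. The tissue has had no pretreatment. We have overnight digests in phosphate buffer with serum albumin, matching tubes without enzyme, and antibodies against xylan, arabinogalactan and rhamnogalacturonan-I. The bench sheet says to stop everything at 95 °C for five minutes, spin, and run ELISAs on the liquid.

The stopping step worries me. Untreated grass tissue sheds pectic arabinogalactans into buffer on its own, and even that brief heating can remove much of the arabinogalactan and rhamnogalacturonan-I signal. The glycans are probably attached to proteins that precipitate. If so, spinning before heating would not save them. Heating all my controls alike would simply hide the loss.

I will put the tubes on ice for five minutes, spin at 4,000 × g for 15 minutes at 4 °C, and pass the liquid through low-binding 0.2 µm filters. Then I will snap-freeze single-use aliquots for storage at −80 °C. Since the question concerns release, I will coat at a common dilution and include enzyme-only blanks.

The evidence for this loss is limited, so I will heat an extra set of no-enzyme tubes. Heat is acceptable only for antibodies whose heated and unheated readings agree within replicate variation.

Chilled cellulase can resume work while plates dry. I will check by coating a clarified control containing soluble substrate, with and without freshly added enzyme.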